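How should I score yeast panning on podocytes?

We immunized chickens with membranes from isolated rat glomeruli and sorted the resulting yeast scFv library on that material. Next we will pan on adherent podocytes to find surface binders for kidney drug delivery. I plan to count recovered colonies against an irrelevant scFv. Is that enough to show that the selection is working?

No. Glomerular membranes can carry extracellular matrix, so matrix binders may dominate your pool. Podocytes deposit matrix too, letting those clones beat your control. Late depletion on collagen alone would probably miss most of them.

In every round, including the first, rock the yeast on decellularized podocyte matrix for two hours at 4°C, then move the unbound yeast onto live podocytes. Calculate recovered over applied yeast for each surface. Continue until cell recovery far exceeds both matrix recovery and the control. Evidence is limited, so check individual clones on both surfaces.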